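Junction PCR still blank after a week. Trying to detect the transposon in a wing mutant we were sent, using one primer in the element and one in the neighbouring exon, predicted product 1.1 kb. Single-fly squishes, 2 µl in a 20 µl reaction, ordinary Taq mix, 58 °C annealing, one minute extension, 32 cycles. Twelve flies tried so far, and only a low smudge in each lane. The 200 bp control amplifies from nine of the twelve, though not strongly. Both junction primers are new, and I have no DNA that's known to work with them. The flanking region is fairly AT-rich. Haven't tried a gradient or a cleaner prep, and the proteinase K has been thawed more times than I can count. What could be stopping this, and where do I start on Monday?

My best bet is poor template combined with marginal cycling. If 200 bp amplifies weakly and from only nine flies, 1.1 kb has little chance. The smudge is probably primer dimer.

These are the causes I'd consider, likeliest first:

1. The squishes are poor or inhibitory. Use fresh proteinase K at 200 µg/ml in 50 µl per fly, incubate for 30 minutes at 37 °C, then inactivate for 5 minutes at 95 °C. Spin down the debris and use only 1 µl.
2. The cycling doesn't suit AT-rich DNA. The primers may need cooler annealing, and very AT-rich stretches can melt at 72 °C, so try extending at 65 °C for two and a half minutes.
3. The primers don't face each other across the junction. The element may be reversed, truncated or further away than reported.
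4. The flies lack the insertion. Check that the ones you squish show the wing phenotype.

On Monday, check both primers against the sender's map, then make column or ethanol-precipitated DNA from about ten mutants and ten wild-type flies. Run the junction pair on 20 to 50 ng of mutant DNA, with a 50 to 62 °C annealing gradient, the cooler extension and 35 cycles. Include wild-type DNA, water and any established pair giving 1 to 1.5 kb.

If that long control fails, the problem is still the DNA or reagents, so try fresh mix. If you get a mutant-specific junction band, sequence it and keep that DNA as your positive control when you return to squishes.

If only the control works, pair outward-facing primers from each end of the element with primers on both flanks, which covers either orientation. The two flanking primers together should amplify wild type, but lose that band in insertion homozygotes. If the junction still won't amplify, locate it by inverse PCR.

Email the sender today for their primers and some positive DNA, which could save you another week.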